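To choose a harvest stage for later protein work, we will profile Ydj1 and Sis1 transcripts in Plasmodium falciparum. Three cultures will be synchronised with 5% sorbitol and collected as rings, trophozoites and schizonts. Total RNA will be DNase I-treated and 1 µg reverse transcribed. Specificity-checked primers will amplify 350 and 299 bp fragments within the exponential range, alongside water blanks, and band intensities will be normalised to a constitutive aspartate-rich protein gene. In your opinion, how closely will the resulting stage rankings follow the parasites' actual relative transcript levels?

The rankings should follow the actual relative transcript levels well enough to choose a harvest stage. Differences of roughly twofold or more should come out in the right order, while stages with similar band intensities should be treated as tied.

The main question is whether surviving genomic DNA could contribute to the bands. Water blanks would not detect it, and schizonts carry many genome copies, so it could in principle distort a stage comparison. To do so, however, it would have to rival the cDNA as a template. RNA extraction removes most DNA, and DNase I treatment ordinarily reduces the remainder by a further hundredfold or more, roughly speaking. Each genome supplies only one copy of each target, whereas an expressed chaperone gene generally supplies multiple transcripts. With amplification stopped in the exponential range, such a small residue should add very little signal and is unlikely to reorder the stages. A reaction without reverse transcriptase would document this cheaply, but there is no reason to expect it to change the outcome.

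The rest of the design supports the comparison. Sorbitol synchronisation gives adequate separation of three broad stages, and the modest spread of parasite ages will mostly soften the differences between them. Equal RNA input and a constitutive reference correct for variation in loading and reverse transcription. Specific primers and unsaturated amplification let band intensity track starting template, and three cultures will show whether the order is reproducible. Because each gene is compared with itself across stages, the different fragment lengths do not affect its ranking.

The plan can go ahead, with the stage that consistently gives the highest normalised signal for each gene as the starting choice for the protein work.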